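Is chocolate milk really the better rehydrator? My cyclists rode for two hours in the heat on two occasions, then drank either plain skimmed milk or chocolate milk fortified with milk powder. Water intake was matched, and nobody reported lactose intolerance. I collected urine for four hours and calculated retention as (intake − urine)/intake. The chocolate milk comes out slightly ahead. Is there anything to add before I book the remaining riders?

Best answer: Add stool collection, because your formula counts stool water as retained. After hard exercise, concentrated milk can be malabsorbed even without known lactose intolerance, and unabsorbed carbohydrate holds water in the bowel. One extra 700 g loose stool per five riders would cancel about 120 ml of mean urine savings.

Weigh stools after both drinks, then compare within each rider: water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses. Try fractions from 0.75 to 0.90. If the winner changes, call it unresolved. Your existing retention figures are upper bounds.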